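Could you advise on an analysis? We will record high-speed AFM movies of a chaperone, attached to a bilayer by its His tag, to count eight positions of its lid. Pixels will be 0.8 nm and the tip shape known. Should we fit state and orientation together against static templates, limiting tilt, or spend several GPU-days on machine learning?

The first option leaves out a source of variation, movement during acquisition, and fitted terms get credit for whatever is omitted. In brain imaging, activity that tracks confidence is credited to an option's value when confidence is missing from the regression.

Here the lid gets credit for the whole chaperone wobbling between scan lines. Matching those jagged outlines can populate states that the protein rarely visits, and knowing the tip or limiting tilt won't prevent it.

Spend the GPU-days, provided that you simulate the training images line by line with pose jitter. Start with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, increasing them until they cover your frames' raggedness. Train a classifier with a denoiser, and fit orientation only after the state is assigned.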